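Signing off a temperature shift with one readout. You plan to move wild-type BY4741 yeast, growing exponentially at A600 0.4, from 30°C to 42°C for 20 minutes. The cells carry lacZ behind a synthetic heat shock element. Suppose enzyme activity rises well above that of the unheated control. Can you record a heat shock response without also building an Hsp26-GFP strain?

Yes. Reporter choice becomes a concern with stresses such as peroxide, which can induce synthetic lacZ while tagged Hsp26 and Btn2 barely move. Labs differ on that split, so check it yourself if you later change stresses.

Your treatment is acute heat in exponential wild-type BY4741. All three reporters respond strongly under those conditions, and any one of them is enough. Building the GFP strain would add work without changing your decision. Compare heated and unheated replicates as usual, and record the heat shock response from lacZ alone.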